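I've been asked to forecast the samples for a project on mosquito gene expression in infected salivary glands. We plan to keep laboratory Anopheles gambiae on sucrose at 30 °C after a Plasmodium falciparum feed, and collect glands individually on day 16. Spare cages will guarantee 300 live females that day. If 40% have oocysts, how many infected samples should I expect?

Deaths before collection are the obvious worry, but the 300 are already counted as survivors.

What bothers me is that I'd be crediting a whole sequence of development on the strength of one milestone. Systems under strain can manage that much and get no further. Fly larvae with weak hormone synthesis can moult once on extra cholesterol, probably using leftover enzyme activity, and then stall, so the apparent rescue is hollow.

My milestone is the oocyst. Promising 120 infected samples would assume that every carrier finishes, and could leave the project with far too few.

In fact, this parasite remains vulnerable to heat once established. Nearly every carrier turns gland-positive at moderate temperatures, but above 28 °C that probability tumbles, reaching about 14% at ours. The successful parasites develop quickly, so postponing collection won't help. I'll forecast 300 × 0.40 × 0.14, about 17 samples. As the factor is uncertain, I'll measure it in a pilot cage first, following gland prevalence to its plateau and dividing by oocyst prevalence.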